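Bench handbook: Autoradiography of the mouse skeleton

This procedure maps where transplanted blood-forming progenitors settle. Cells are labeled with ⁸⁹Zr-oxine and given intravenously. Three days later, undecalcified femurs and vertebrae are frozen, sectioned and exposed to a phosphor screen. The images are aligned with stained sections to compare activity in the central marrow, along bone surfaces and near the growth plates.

The usual approach treats each hot spot as cells and runs a free-isotope control alongside. However, dying cells release zirconium that binds nearby or distant bone, and the control cannot erase those deposits from your sections.

1. Inject deferoxamine, 50 mg/kg intramuscularly, 30 minutes before transplantation. Released metal must be caught and excreted before mineral binds it.
2. Continue three times daily until tissue collection, because cells keep dying. Alternate legs under an approved protocol.
3. Section unchelated recipients too, since the difference estimates removable background. True marrow homing should persist with treatment.
4. Compare free ⁸⁹Zr with and without deferoxamine, because clearance is incomplete.
5. Check that live cells retain label equally in drug and buffer, with lysed cells as a release control, to exclude stripping.
6. Count marrow and bone separately from the opposite femur. This checks the images, since evidence for the regimen is limited.

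Engulfed debris can still register, so spots do not prove viability. Avoid this regimen if renal impairment or iron depletion would compromise the experiment.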